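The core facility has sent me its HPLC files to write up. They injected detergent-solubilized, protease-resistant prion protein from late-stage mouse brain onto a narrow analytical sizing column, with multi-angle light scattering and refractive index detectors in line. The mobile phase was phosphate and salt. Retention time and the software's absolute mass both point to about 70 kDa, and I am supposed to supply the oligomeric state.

These two readings could share one cause. Detergent micelles have about that mass and can outnumber protein particles enough to dominate the detectors. They also appear to release prions stuck to the packing, so large particles can emerge right beside them.

I'll request a blank containing the sample's exact detergent concentrations. If it gives the same scattering peak, I can't credit that mass to protein. A rerun with those detergents in the mobile phase will help too, since earlier elution would suggest adsorption.

Above all, I need a measurement without a column. I'll layer the injected material and collected peak on iodixanol velocity gradients, matching their density to the top layer. Monomer, size standards and a detergent-containing gradient will run alongside. Where the answers conflict, sedimentation sets the reported bound.

I expect hundreds of kilodaltons or even megadaltons here, though small oligomers can prevail in early infection or fresh in vitro amplification products. Because other groups' findings vary, I'll test that expectation. Meanwhile, my entry reads "size undetermined, probably large multimers".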